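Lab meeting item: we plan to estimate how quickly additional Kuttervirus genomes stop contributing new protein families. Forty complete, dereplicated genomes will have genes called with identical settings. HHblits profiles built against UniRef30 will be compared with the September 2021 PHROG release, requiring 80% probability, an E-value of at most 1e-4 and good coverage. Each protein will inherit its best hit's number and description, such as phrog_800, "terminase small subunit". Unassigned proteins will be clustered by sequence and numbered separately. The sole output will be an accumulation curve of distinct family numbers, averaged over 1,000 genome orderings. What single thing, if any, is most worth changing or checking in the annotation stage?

Kuttervirus genomes carry roughly 200 genes each, so forty will supply about 8,000 proteins, most of them repeated versions of a few hundred families. An annotation error matters if it creates or hides enough family numbers to alter the tail of the curve, where each genome may add only a few.

Chance matches are too rare for that. Taken at face value, an E-value of 1e-4 across 8,000 searches allows about one false hit in total, and the probability and coverage requirements restrict it further. Coverage also limits the merging of unrelated proteins through one shared domain. Identical gene calling removes differences between annotation pipelines, which could otherwise add several spurious families per genome.

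The age of the PHROG release could leave newer families unmatched, but those proteins are clustered and counted, so they still contribute. Descriptions may be outdated, wrong or shared by many families, but the curve uses only the numbers. Even a mistaken label on phrog_800 would change no point on it.

Best-hit assignment could split a family between two similar PHROGs, or between a PHROG and a new cluster. However, orthologues within this genus are mostly very similar and will produce nearly identical profiles, so splitting should be confined to near ties and borderline matches. Modular tailspikes are the likeliest to be ambiguous, but they number only about four per genome, and much of their variation is real diversity. Sequence clustering is also somewhat finer than profile matching, which matters little when most homologues are close enough for either method to group them.

The remaining risk is a modest dependence on the definition of a family, which every such curve shares. Nothing in the annotation stage needs changing, and the analysis can go ahead as planned.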